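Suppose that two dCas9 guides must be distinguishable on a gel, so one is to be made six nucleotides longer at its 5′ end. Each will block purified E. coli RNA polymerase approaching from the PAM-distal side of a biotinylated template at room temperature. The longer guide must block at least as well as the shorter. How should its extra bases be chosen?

The addition sits exactly where an advancing enzyme begins to undo a pairing. Loose material at such an edge can weaken the hold, probably by giving separation a head start.

Here polymerase rezips the DNA bubble and strips the guide from its 5′ end. Six arbitrary bases would dangle there, so the longer guide should prove the leakier one, failing the requirement.

An unpaired 5′ extension weakens a PAM-distal block, whereas one that pairs with the displaced DNA strand bridges the bubble and strengthens it. Choose the six bases as an inverted repeat complementary to that strand. Expect read-through to fall from roughly 40% to roughly 10%. Confirm this against the unmodified guide and one with six noncomplementary bases, keeping chase time and GreB the same for all three.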